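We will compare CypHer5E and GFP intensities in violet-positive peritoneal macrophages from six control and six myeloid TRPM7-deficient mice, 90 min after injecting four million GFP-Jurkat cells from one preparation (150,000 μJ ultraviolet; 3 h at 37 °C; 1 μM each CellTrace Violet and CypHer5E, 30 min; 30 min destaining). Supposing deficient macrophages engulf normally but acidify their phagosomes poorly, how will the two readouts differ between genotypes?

The three labels report different things. CellTrace Violet is covalently attached to the target's proteins and is relatively insensitive to phagosomal pH, so it identifies macrophages carrying Jurkat material whether or not they acidify it. CypHer5E is dim at neutral pH and brightens in acid. GFP behaves in the opposite way: it is quenched as pH falls through about 6, and is then gradually degraded by lysosomal proteases that work best in acid.

Phagosomes normally reach roughly pH 5 within tens of minutes. By 90 min, much of the cargo in control macrophages should therefore be CypHer5E-bright and GFP-dim, although recently captured cells will broaden the distributions. In poorly acidifying phagosomes, CypHer5E will brighten less and GFP will persist longer.

Dying Jurkat cells can also lose some GFP before they are eaten. However, all mice receive the same preparation, so that loss lowers the starting signal in both genotypes and cannot create a difference between them. Likewise, unequal cargo loads would move both signals in the same direction, whereas a pH change moves them in opposite directions. With normal engulfment, both the violet-positive fraction and its violet intensity should be similar between genotypes.

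We will take each mouse's median CypHer5E and GFP intensities within the violet-positive macrophage gate and compare the six values per genotype. The size of the shifts will depend on how far phagosomal pH rises, and they need not be equal, because the two reporters have different response curves.

Relative to controls, violet-positive macrophages from TRPM7-deficient mice should show **lower CypHer5E and higher GFP intensity**, which, alongside unchanged violet uptake, will be read as normal engulfment with impaired acidification.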